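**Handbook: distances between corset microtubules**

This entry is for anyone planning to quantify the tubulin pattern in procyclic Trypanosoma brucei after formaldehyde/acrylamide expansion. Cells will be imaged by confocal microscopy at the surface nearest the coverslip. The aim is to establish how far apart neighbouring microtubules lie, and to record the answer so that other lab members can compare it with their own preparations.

1. **Measure the gel factor.** Readers need it to interpret your result.
2. **Acquire stacks, starting at 50–100 nm pixels and 100 nm z-steps.** The stripes need fine sampling.
3. **Average-project about ten patches parallel to the image plane.** Tilt distorts the apparent spacing.
4. **Fourier-transform each and inspect the whole spectrum.** This is the crucial step. Corset spacing is roughly a quarter wider than the EM value multiplied by the gel factor, so searching only near that product can miss it. Cell length and axoneme diameter follow the gel and give no warning.
5. **Select the strongest periodic band.** The reciprocal of its frequency is the spacing.
6. **Inverse-transform the band and its complement separately.** The peak is confirmed when the band carries most of the pattern and the complement does not.
7. **Centre any automated search on this band.** The software then looks where the signal lies.
8. **Record the result.** Native distances need an independent corset reference, so enter the spacing in expanded nanometres, together with the factor from step 1.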